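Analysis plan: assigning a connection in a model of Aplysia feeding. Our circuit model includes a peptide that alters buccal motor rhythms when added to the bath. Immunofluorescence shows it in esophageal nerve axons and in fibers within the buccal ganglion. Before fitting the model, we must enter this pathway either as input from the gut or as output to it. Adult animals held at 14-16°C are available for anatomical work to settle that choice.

The connection's direction will be based on which part of a tied nerve loses its staining after three days. We will not use the overnight interval suggested by axonal transport rates. At that point the nerve is likely to look unchanged, at two days it is unreliable, and the expected accumulation may be absent altogether. Loss probably follows the slower degeneration of disconnected axons.

1. We will keep each anesthetized animal in cooled, aerated seawater and expose the caudal-ventral buccal mass through a 1-1.5 cm incision just above the foot.
2. One esophageal nerve will be tied with 6-0 silk, midway between the ganglion and the first branches, hard enough to effectively sever it. The other will be the control.
3. The incision will be sutured and sealed with cyanoacrylate. Feeding should return after a day.
4. **Tissue will be collected 72 hours after tying.** The ganglion and both attached nerves will be fixed overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer.
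5. After immunostaining, each segment will be scored along its length against the control, because contrast across the tie cannot separate depletion from accumulation.
6. Ganglion-side loss will indicate mostly peripheral cell bodies, and the pathway will be entered provisionally as input. Gut-side loss will support output. Neither decision requires brightening on the other side.
7. We will check the assignment in several preparations by combining biocytin backfills toward the proposed source with peptide staining. Small cells fill poorly, so one negative preparation will not overturn it.

Residual staining could reflect unfinished degeneration or fibers running the other way, so it will leave a minor opposite connection possible. The three-day interval has only limited, qualitative support and may not be optimal. If neither segment fades, we will leave the connection unassigned and test a longer survival time.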